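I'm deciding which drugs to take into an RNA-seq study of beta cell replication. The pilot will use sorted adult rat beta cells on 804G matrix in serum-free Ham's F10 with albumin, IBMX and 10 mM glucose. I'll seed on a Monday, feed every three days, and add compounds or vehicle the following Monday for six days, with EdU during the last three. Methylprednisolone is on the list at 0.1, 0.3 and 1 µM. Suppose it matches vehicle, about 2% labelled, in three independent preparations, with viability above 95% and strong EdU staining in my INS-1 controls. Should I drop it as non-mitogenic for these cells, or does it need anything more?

Three matching preparations make chance an unattractive explanation. The doses span a range that should engage the glucocorticoid receptor, high viability argues against toxicity, and 2% labelling in vehicle shows that you can detect replication in the primary cells. INS-1 staining confirms the chemistry, although it says nothing about whether your beta cells can still respond to a mitogen.

That makes me look at what the cells have been doing before the drug arrives. They spend a week in 10 mM glucose with IBMX, secreting heavily into medium changed only every three days. Sustained stimulation can alter their glucose responsiveness and secretory stores without killing them. Since adult beta cell replication is closely tied to glucose metabolism, a drug that recruits freshly isolated cells could do little in this adapted population. Nothing in the pilot tests that.

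The labelling window adds a related gap. If a limited pool responds during the first three days and then returns to rest, EdU on days four to six could miss it. Adult beta cells tend not to divide again immediately, so this is plausible too. Drug loss seems less compelling, provided you replace it at feeding.

I would not drop methylprednisolone yet. Your result would support no increase in late labelling after a week of culture, and I see a substantial risk that it is a false negative for fresher cells, though I cannot say it is one. Run one comparison within the same preparations, starting treatment just after attachment or on day seven, each with its own vehicle. Keep EdU present for all six treatment days. If both starts remain flat, drop it. If the early start responds, use that schedule for the RNA-seq.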